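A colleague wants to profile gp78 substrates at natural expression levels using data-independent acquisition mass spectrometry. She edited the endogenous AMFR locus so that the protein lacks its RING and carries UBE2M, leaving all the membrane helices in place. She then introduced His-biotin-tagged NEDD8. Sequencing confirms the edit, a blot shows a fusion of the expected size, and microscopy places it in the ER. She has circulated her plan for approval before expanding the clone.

The retained membrane helices are the concern, especially as none of her checks measures NEDD8 transfer. With gp78, a fusion missing only the RING can be present and still do very little labeling. Neither an endogenous promoter nor a different acquisition mode can be counted on to rescue that. Small fusions built around the cytosolic CUE domain can label well, and their reach includes membrane-anchored FAF2.

She should postpone expansion and compare designs on plasmids. The set should comprise UBE2M fused to CUE alone, to CUE through the E2-binding G2BR region, and to her present RING deletion. If she can afford just one new construct, it should be CUE through G2BR.

Each should be expressed with tagged NEDD8 in AMFR-null cells, alongside unfused gp78. She should confirm the fusion by blot, examine total NEDD8 conjugates, and then test whether FAF2 is modified. Her edited clone deserves the same assays. Anything that fails either activity test should be set aside, regardless of its localization or the effort spent making it.

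Ideally, two active designs would then go through sequential nickel and streptavidin purification and onto the instrument. Their lists may differ severalfold in length, which says little about specificity. Recovery of AMFR, FAF2 and BAG6 would be reassuring. Unfused UBE2M and a binding-defective fragment are useful controls, since CUE can also encounter chains made by other ligases.

Her wish for physiological conditions is best served during validation. There she should use intact gp78 for endogenous co-immunoprecipitation and purified-protein binding, and measure candidate ubiquitination under denaturing conditions after raising or lowering the ligase.

Support for this construct ranking is qualitative and limited to one benchmark substrate, so her pilot should have the last word. She should also state that soluble baits may overlook proteins recognized inside the bilayer.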